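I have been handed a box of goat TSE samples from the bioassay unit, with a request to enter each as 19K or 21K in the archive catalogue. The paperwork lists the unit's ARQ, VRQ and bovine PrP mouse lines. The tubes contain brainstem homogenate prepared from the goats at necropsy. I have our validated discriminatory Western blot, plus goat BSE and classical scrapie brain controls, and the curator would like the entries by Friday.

My first thought is whether I can take the bands at face value. They become misleading when someone infers the donor's strain from a rodent's brain. The recipient shapes the pattern, so even reference goat BSE can turn up as 21K, and two mouse lines with identical PrP need not agree. For that job I would blot each mouse and compare transmission efficiencies, looking for a lower value in VRQ mice than in both ARQ and bovine PrP mice.

These tubes, though, hold the goats' own brainstem. The material has never been through a mouse, so no recipient can have changed it. The curator wants the band type of this very tissue, which the ordinary blot measures directly. I will go ahead as usual.

1. I will match each tube to its necropsy record and handle it under our normal TSE containment procedures.
2. I will digest samples and controls together with proteinase K, following the validated protocol, so that differences in treatment do not masquerade as differences in size.
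3. I will give each goat its own lane and put both controls and a size marker on every gel.
4. I will develop the blots with our standard antibodies and check that digestion is complete and the two controls are clearly resolved. If they are not, I will repeat that gel.
5. I will read each unglycosylated band against the controls and record 19K, 21K or mixed. Faint or overloaded lanes will be rerun with adjusted loading.
6. I will file the images with the entries and send any low or ambiguous pattern for the usual confirmatory testing, since CH1641-like scrapie can also run low.

The catalogue will state the band type observed in the original goat tissue. I need no survival records or additional mouse work to deliver that by Friday.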